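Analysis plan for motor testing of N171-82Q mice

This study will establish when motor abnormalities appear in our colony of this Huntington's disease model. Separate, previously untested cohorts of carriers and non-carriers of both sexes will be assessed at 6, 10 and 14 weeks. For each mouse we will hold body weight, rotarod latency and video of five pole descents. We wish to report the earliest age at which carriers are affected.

Onset is conventionally defined as the first age at which carriers become slower, but that rule could date it weeks too late. N171-82Q mice may descend faster than controls at 6 and 10 weeks despite rotarod deficits, with males slowing by about 14 weeks. In BACHD mice, unusual speed can persist from 2 to 12 months.

We therefore predict shorter times in the two younger cohorts and longer times in the oldest males. These expectations rest on a single laboratory's work, and other reports vary, so we will first pilot our apparatus.

Genotypes will be compared by two-sided tests within each age and sex. Ages will not be pooled, since opposite effects could cancel. Video scoring will separate starting latency, turning time and total time, and will record every slide and fall. We will repeat the comparisons on controlled descents only, listing exclusions by genotype.

A time difference in either direction will support motor onset when accompanied by more errors or poorer rotarod performance. Speed alone will never be taken to show that carriers are unaffected.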